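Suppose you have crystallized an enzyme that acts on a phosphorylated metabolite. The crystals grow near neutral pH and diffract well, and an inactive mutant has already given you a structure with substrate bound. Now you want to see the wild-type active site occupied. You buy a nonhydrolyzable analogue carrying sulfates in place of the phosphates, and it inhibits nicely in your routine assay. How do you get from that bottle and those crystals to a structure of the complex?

Most of you would add a few millimolar analogue to the mother liquor, and you might well get an empty site. Phosphates can take up protons where sulfate esters stay ionized, so the analogue may bind only when nearby carboxylates are protonated instead. Its potency can fall about a hundredfold over two or three pH units. Neither your mutant structure nor the activity optimum tells you where it binds.

So begin with the step that matters most. Measure IC50 at fixed substrate concentration at several pH values, from the growth pH to well beyond the activity optimum.

Second, if inhibition is competitive, calculate Ki = IC50/(1 + [S]/Km), where [S] is the substrate concentration and Km is measured at each pH. At ligand concentration [L], occupancy is roughly [L]/([L] + Ki). That is optimistic, because competing ions and lattice contacts can weaken binding.

Third, grow crystals as usual, then move them to the most inhibitory pH they survive. Make the solution fresh and buffer it heavily, so that neither carryover nor ligand shifts the pH. If your data pointed to pH 3.0, you might use 0.6 M glycine with your precipitant.

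Fourth, include the analogue near its solubility limit, and start with soaks of 10 to 25 minutes.

Fifth, keep that pH, buffer and ligand concentration in the cryoprotectant, or the ligand may leave before freezing. If diffraction suffers, shorten the soak or change pH in stages.

Finally, look for the entire molecule in an omit map, and orient it by a distinctive feature. One tetrahedral peak suggests free sulfate or phosphate. If the site is empty, reconsider pH before trying longer soaks or cocrystallization.

The evidence for this approach is narrow, and leaving growth salts behind may contribute too, so trust your own curves. If binding is already tight under growth conditions, stay there.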